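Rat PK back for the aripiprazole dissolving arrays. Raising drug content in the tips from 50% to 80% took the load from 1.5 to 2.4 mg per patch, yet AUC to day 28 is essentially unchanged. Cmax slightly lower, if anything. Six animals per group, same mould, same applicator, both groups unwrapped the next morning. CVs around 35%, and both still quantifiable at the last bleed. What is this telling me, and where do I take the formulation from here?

Most likely the extra drug never got into the skin, although with six rats and 35% CVs you could miss a modest gain.

1. Delivery fell. With only 20% polymer, tips may insert or disperse poorly. Compare both formulations in excised skin overnight, assaying skin, surface swabs and used patches. If deposited doses match, return to 50 to 60% and add needles or patch area. Check patches worn by the rats too, as tips can dissolve more slowly in living skin. A day is usually enough in rats, but if tips remain attached, try longer wear.

2. Absorption is dissolution limited. A denser, aggregated depot would fit the lower Cmax. If the 80% tips deposit more and the plasma tail is flatter, sample to day 56 and assay the sites, since you may have gained duration. For higher levels, reduce particle size or add stabiliser.

First, redisperse tips from each batch and size them, a quick check for aggregation.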